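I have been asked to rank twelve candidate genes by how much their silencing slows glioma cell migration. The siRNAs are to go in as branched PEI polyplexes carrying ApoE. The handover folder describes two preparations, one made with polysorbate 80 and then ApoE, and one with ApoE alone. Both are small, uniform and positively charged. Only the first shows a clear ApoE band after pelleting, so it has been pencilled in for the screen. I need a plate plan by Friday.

I should use the preparation without polysorbate and confirm knockdown before ranking anything. The precoat anchors ApoE on solid particles, but it can abolish polyplex uptake despite normal size, normal charge and a stronger band. Every gene would then look irrelevant to migration. I will incubate formed polyplexes directly with 12.5 µg/mL ApoE for an hour at room temperature. The evidence is narrow, so I will check uptake against uncoated polyplexes and free siRNA. PEI will probably gain little and may still fail to silence, whereas a hydrophobic polymer should gain more.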